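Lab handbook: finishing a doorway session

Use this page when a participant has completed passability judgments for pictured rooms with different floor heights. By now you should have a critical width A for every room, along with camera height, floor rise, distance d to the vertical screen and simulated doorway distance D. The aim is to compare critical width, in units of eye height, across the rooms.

1. Keep the participant in position and redisplay every room. Felt eye level can stray from the vanishing point and follow a raised floor, so camera height minus rise may misstate their experience.
2. Collect six to ten placements of a horizontal line at felt eye level per room, and average them to reduce noise.
3. Measure the average's on-screen height h from that room's doorway base, since the base moves with the floor. Convert to scene units with H = hD/d.
4. Report A/H beside the geometric ratio and compare their constancy, because subjective scaling is not established.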